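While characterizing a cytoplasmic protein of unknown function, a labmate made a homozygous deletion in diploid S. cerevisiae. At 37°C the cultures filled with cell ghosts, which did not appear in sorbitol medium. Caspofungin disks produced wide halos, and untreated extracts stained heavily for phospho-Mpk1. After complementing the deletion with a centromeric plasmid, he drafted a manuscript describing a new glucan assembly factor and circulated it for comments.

Withhold the glucan claim until you have deleted both GPD1 and GPD2 in this mutant, measured its glycerol and timed its digestion. Too much internal glycerol can strain a fortified wall, keeping Mpk1 active and making continued glucan synthesis vital. Your complementation identifies the gene but leaves that explanation open.

Make both deletions homozygous, as either remaining gene may sustain lysis, and look again at ghosts, halos and phosphorylation. Assay density-normalized intracellular glycerol without stress, using wild type as the baseline and fps1Δ as the high reference. An export defect can raise it severalfold. For digestion, expose washed log-phase cells in water (A600 around 0.7) to 150 µg/ml Zymolyase 20T and chart relative absorbance beside wild-type and enzyme-free controls.

A wall role is favored if the phenotypes survive, glycerol is unchanged and the suspension clears early. Suppression, abundant glycerol and delayed clearing instead favor glycerol homeostasis. In that event, add fps1Δ to the original mutant and compare growth near 34.5°C. Overproduction should aggravate the fps1Δ defect, whereas impaired Fps1 function should add nothing.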